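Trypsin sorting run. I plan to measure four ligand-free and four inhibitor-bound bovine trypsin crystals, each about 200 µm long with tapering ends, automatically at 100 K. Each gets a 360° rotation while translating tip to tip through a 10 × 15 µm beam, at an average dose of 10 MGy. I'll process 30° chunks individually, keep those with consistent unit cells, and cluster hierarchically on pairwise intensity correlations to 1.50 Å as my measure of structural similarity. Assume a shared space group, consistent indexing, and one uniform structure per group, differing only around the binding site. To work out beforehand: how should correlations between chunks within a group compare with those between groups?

The simple expectation is that within-group correlations exceed between-group ones. The gap will be small, roughly a percentage point or less, because only a few dozen of about 1,600 atoms differ.

However, noise also lowers correlation. Each chunk covers about 17 µm of the crystal, so the first and last sample the tapering tips, with less volume in the beam. A weak chunk can still give an accurate cell from its strong low-angle spots and pass my filter. If noise makes up just 10% of its intensity variance, its correlation with a perfect partner falls to about 0.95, swamping the inhibitor signal. Up to 16 of my 96 chunks are end chunks.

The expected ordering should therefore hold for well-measured chunks, but not across all pairs. Weak tip chunks will correlate worse with their own group than strong chunks do across groups, and may form outlying branches resembling another structure. I'll check I/σ against position, remove weak chunks and recluster before interpreting any branch structurally.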